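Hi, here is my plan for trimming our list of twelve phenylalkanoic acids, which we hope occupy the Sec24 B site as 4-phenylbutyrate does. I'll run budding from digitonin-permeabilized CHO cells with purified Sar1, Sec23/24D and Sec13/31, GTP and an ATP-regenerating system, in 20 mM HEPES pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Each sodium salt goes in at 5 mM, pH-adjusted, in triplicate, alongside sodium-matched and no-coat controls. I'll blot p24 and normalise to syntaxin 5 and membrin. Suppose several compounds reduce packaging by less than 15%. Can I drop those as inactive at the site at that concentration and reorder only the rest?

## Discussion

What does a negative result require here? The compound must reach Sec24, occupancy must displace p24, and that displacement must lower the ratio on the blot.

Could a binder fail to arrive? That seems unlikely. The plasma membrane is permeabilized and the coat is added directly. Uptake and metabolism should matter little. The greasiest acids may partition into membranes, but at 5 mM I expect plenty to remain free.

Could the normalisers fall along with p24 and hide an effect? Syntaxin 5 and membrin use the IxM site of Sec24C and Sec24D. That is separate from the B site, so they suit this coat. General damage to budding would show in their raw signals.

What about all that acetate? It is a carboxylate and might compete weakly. Would weak competition matter? The buffer holds 114 mM acetate against 5 mM compound, over a twentyfold excess, and phenylbutyrate itself binds only at millimolar concentrations. The B site grips carboxylates through clustered arginines, which acetate can also occupy. It could therefore lower baseline p24 capture and make a real ligand look weaker, perhaps pushing it under 15%. I cannot say by how much.

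Would the controls notice? No. The triplicates, sodium match and no-coat reaction all share the buffer. Acetate is fine for routine budding, but this screen probes a carboxylate pocket with weak carboxylates.

So I would not drop anything on the assay as planned. Run it in 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. Use chloride for the final cell wash and coat protein stocks too, and match sodium with NaCl. Include 5 mM 4-phenylbutyrate to show that a real ligand clears the cutoff. Then drop the compounds that still fall below 15%.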